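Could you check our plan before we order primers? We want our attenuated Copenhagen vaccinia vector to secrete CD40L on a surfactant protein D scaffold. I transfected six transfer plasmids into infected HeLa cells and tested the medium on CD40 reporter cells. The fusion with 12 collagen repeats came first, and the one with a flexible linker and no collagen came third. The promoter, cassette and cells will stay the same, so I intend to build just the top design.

Build the collagen-free linker design too, in parallel. Collagen-containing fusions can win a transfection screen yet be poorly expressed from the viral genome, reversing the ranking despite identical cassettes and cells.

Infect HeLa cells with both sequence-verified, titred recombinants at the same multiplicity, and harvest together. Find the dilution of each supernatant that gives a fixed, unsaturated reporter signal. Keep the virus that reproducibly gives more activity per volume, provided it replicates like the empty vector. Evidence for this reversal covers only one fusion partner, so let your own comparison decide.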